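When an outcome has several requirements, an assay that tests only the easiest will exaggerate success. The loading of DNA into cohesin, a ring-shaped protein, illustrates this. Resistance to cold salt washes is taken as proof of loading, but DNA held in a precursor state resists them too. Prolonged warmth in strong salt strips the precursor and spares the finished complex. States that look identical under a mild test can thus separate under a longer, harder one.

The following case comes from tissue engineering.

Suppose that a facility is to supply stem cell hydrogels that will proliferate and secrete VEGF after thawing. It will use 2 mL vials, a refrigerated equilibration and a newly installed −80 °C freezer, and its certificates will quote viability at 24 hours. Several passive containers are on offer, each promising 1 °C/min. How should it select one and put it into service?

The certificate covers the easiest requirement, whereas users need the hardest. The 24-hour stain is the counterpart of the cold wash, and injured but intact cells are the precursor that slips through. Selecting on that figure could certify gels that fail in use. Here the harder test is simply several more days of culture.

Two facts must be known about this system. Containers promising the same rate can differ about threefold in cooling time. Also, gels more than 95% viable at one day can subsequently show little growth, much lower secretion and increased death, probably through excessive cooling speed.

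The facility should therefore log a dummy vial in the loaded container through about four complete runs, refrigeration included. Passage from −10 to −40 °C should last about 30 minutes, and a much shorter time calls for more insulation or another container. Once load and position are fixed, pilot gels should be compared with unfrozen gels at 24 and 96 hours for death, VEGF and cell number. Calculate that number as density times gel volume, since shrinkage can mimic growth.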